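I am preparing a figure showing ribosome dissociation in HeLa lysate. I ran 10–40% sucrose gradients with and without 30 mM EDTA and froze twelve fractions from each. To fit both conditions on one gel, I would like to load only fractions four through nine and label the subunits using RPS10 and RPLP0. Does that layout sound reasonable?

Ribosomal proteins do not all stay on their subunits once magnesium is removed. At 30 mM EDTA, RPS10 seems to come off almost completely, so your omitted top fractions probably hold it. Some RPLP0 also separates from the large subunit. Use two gels and load all twelve fractions with input. Run RNA from those same fractions, and label the subunits wherever 18S and 28S rRNA peak in each condition. This also checks the RPS10 loss in your hands, which is worthwhile because it rests on qualitative blots of one line.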